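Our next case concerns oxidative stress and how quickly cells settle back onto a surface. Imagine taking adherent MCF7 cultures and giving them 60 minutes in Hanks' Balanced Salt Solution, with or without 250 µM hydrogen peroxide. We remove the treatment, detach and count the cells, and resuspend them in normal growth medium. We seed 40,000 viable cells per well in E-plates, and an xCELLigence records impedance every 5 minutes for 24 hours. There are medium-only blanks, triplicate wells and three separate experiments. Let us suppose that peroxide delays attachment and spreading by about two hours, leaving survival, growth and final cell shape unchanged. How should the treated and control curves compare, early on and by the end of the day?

If I imagine getting the wrong answer despite clean blanks and matching replicates, I look first at the interval before recording starts. Cells begin attaching while the plate is being loaded or left to settle, and blanks can't reveal that. To erase or fake a two-hour delay, though, the groups would need handling differences on that scale. Loading them together leaves only minutes between them, and a usual half-hour settling period would miss just the start of a process that takes MCF7 cells several hours.

Next I wonder whether crowding could hide the difference. In a standard 96-well E-plate, 40,000 cells is roughly 200,000 per square centimetre, so they may approach confluence once spread. That could flatten the late signal and conceal a modest growth difference. But growth is unchanged here, and freshly seeded round cells still have to make close contact and spread before impedance rises fully, so the early lag should remain visible.

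I also ask whether the treatment could affect the reading by another route. Peroxide is removed before detachment and resuspension, so very little reaches the electrodes, and both groups share the salt solution and detachment steps. With equal viable numbers, survival and final shape, I have no good reason to expect a lasting difference in electrode coverage.

I expect both curves to start near zero, with the control rising first and the treated curve following about two hours later. Treated cell index will be lower at matched early times, with the largest gap during the steep attachment and spreading phase. The gap should then narrow, leaving the curves together or nearly so by 24 hours, with at most a small offset if they are still climbing. I would compare time to half of the attachment plateau using blank-subtracted cell index, since normalizing to an early time point would distort the very lag being measured.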